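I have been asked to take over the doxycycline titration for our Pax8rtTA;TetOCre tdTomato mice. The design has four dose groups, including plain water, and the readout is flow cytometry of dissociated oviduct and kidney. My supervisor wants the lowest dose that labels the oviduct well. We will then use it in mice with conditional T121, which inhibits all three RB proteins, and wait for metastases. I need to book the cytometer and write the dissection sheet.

What catches my eye is T121 paired with this particular driver. The line can recombine in thymic epithelium on plain water while the oviduct stays negative. With the whole RB family blocked, those cells multiply, and the mice could die of breathing difficulty long before metastases develop. No dose I choose will fix that.

My sheet therefore has to cover where T121 could hurt, beyond where Pax8 is expressed. I will add thymus and ovary for every group, and give the plain-water thymi priority.

Simply mashing a thymus would give me almost nothing but thymocytes. I will digest it enzymatically, gate live CD45-negative, EpCAM-positive cells, and report the red fraction within that gate. Little has been published on this leak, so I want our own numbers.

If those cells are red, normal thymus size in reporters will not reassure me. I will request a T121 pilot, on and off doxycycline, watching breathing and checking thymus weight and histology against Cre-negative littermates through our endpoint. If thymi enlarge, I will propose validating an Ovgp1-based driver.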